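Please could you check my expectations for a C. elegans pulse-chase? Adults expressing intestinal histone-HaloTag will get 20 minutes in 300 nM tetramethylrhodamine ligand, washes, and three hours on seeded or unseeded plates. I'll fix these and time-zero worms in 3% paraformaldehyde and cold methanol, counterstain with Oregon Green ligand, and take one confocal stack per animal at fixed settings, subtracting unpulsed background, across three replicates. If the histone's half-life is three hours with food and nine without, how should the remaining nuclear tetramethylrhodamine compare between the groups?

Three hours is one half-life with food and a third of a half-life without it, so fed worms should retain 50% of their time-zero signal and unfed worms about 79%.

Bleaching or loss of dye would upset this if it removed much of the signal during the chase, particularly in one group. However, the ligand binds HaloTag covalently, and tetramethylrhodamine is stable over a few hours of ordinary handling. Each animal is imaged only once, after fixation and at the same settings, so bleaching during the stack takes about the same fraction from the time-zero and chased samples and cancels in the ratio. Fixation losses are likewise shared, and your unpulsed worms account for background. Oregon Green occupies the remaining free tags and cannot displace bound dye.

Your expectation therefore holds. After background subtraction, nuclear tetramethylrhodamine should be about 1.6 times as bright in unfed worms as in fed worms, with both below the time-zero level.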